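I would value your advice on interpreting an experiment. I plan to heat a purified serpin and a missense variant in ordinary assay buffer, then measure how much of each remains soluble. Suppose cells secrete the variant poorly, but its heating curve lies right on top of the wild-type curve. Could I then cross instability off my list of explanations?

Such curves arise from protein and medium together, so your match would hold only for that buffer. Yeast-expressed Arg378Cys C1-inhibitor can show the same agreement yet be less heat-stable than wild type in 30% Ficoll, whether through crowding or some chemical effect. Your serpin may differ, but poor secretion justifies checking. Repeat the series on both proteins with and without 30% Ficoll, try equalising Ficoll before spinning, and normalise to matched 4 °C controls. If a gap emerges, confirm it independently and keep both media. Otherwise, pursue activity and secretion at 37 °C.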